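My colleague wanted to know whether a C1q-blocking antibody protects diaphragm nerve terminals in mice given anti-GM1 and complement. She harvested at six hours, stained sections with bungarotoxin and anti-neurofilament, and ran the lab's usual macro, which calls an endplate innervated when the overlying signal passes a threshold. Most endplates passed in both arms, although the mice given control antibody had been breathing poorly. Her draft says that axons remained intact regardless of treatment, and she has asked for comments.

The macro cannot support that sentence. Six hours after this injury, neurofilament can lie in broken pieces that still cover the endplate and pass the threshold. Damaged terminals then count as innervated, which can erase an entire treatment effect. The poor breathing is good reason to look at the shape of the staining.

She should first compare injured with uninjured sections and fix her criteria with example images. On coded files, she should choose 100 or more endplates per mouse by bungarotoxin alone. Continuous, well-defined branching is normal, disconnected pieces or dots are fragmented, and background staining is absent. Apparent gaps need following through the z-stack, since sectioning can mimic breaks.

Her primary outcome should be 100 × normal / (normal + fragmented + absent), with mice as replicates. Fragmented terminals must never join the normal count. She should report all three classes, get a second blinded reading, confirm similar anti-GM1 deposition, and compare the scores with complement staining and breathing.

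Evidence for this scoring is limited, so she should verify that uninjured sections score overwhelmingly normal. Fragmentation shows cytoskeletal injury without proving lasting denervation.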